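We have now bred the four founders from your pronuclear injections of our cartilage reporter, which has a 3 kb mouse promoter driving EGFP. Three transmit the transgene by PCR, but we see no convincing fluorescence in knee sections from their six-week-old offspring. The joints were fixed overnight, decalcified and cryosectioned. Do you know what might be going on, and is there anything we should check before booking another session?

My first suspicion is that processing has destroyed or masked the EGFP signal, so I would hold off on more injections. Three independent lines could all be silent, but a shared problem with the histology or construct is likelier.

The quickest test is to examine fresh, unfixed rib, sternum and limb cartilage from newborn pups of each line beside nontransgenic littermates. Include fresh xiphoid and a split knee from a six-week-old carrier, and save cartilage for RT-qPCR, with DNase treatment and a no-RT control.

- If the fresh adult knee glows, processing is responsible. Acid decalcifiers, including formic acid and most rapid commercial solutions, destroy EGFP fluorescence. Fix in methanol-free 4% paraformaldehyde at 4°C for no longer than overnight, decalcify in cold 10 to 14% EDTA at pH 7.4 for one to two weeks, and cryoprotect in 30% sucrose. Tape-transfer sectioning avoids decalcification altogether.

- If pups glow but adults do not, the promoter probably declines with age, as many cartilage matrix promoters do. Use younger animals or antibody detection.

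- If neither glows but transcript is present, expression may be weak or translation faulty. Try anti-GFP staining, and sequence the injected plasmid to check the Kozak context, reading frame and any upstream start codons.

- If there is no transcript at either age, the promoter probably lacks an enhancer, or the insertions are silenced. Col2a1 reporters, for example, generally rely on an enhancer in intron 1, which an upstream fragment would miss.

Meanwhile, stain your existing sections with anti-GFP and a far-red secondary, which avoids much of the joint's autofluorescence. The epitope often survives when fluorescence does not. Include a negative littermate and, ideally, known GFP-positive tissue processed identically.

I would book another session only if the construct proves faulty or no line expresses usefully. In that case, correct it, add the known enhancer, or move to a BAC reporter or knock-in. Keep all three lines until you know.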